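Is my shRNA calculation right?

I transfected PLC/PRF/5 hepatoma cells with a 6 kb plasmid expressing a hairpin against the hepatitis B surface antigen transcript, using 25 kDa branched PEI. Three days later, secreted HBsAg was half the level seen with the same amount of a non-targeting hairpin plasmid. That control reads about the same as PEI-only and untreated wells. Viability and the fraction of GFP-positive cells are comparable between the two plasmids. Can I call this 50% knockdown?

Yes. Calculate 1 − (targeting plasmid signal/control plasmid signal), which gives 50% here.

A halving of HBsAg after branched PEI transfection deserves a second look when the cargo is short DNA, particularly unmodified pieces of 30-40 nucleotides. Such complexes can cause a drop of that size with no sequence targeting, so they need a non-targeting complex of equal length as their baseline.

Your cargo is a 6 kb plasmid, and PEI with plasmid does not share that activity. The hairpin is transcribed inside the cell, so its short length has no bearing on what you mixed with the polymer. Your non-targeting vector is the appropriate comparison, and its agreement with untreated wells supports the straightforward reading. You do not need a short DNA control or a new reagent.

Make sure the readings lie within the ELISA's standard curve, calculate knockdown separately for each independent transfection, and report the mean and spread. Give the GFP-positive fraction too, since untransfected cells keep secreting antigen. As with any shRNA, confirm transcript loss by RT-qPCR.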